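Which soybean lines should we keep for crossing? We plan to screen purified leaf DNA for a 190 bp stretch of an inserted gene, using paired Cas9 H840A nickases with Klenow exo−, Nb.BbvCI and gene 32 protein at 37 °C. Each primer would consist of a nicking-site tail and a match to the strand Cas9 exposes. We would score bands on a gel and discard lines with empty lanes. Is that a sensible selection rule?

You would throw away lines that carry the insert, because primers matching only the exposed flap don't amplify exponentially even when the target is present. Each needs a 3′ overhang continuing into the double-stranded DNA between the Cas9 sites. Calculate the melting temperature of that extension alone, and add target-matching bases until it exceeds 50 °C, probably at 15–25 bases. A good value for the complete primer is no substitute. Screen with the redesigned pair alongside a known carrier and no-Cas9 and no-template controls, and keep the lines giving the expected Cas9-dependent band.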